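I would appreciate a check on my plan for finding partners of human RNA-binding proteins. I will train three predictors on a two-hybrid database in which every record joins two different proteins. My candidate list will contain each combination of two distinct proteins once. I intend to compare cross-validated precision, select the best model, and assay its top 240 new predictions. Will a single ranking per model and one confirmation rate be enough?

Yes, they will. Pooled results can mislead when the candidates include self-pairs, because a model can score well and collect confirmed homodimers while suggesting almost no partners. Both your database and your candidate list contain only pairs of different proteins. There is no diagonal to raise a score or take up assay wells, so you have nothing to mask.

Use identical cross-validation splits for the three models, and exclude each split's training pairs from its candidates. Compare precision in the top 240 and the area under the precision-recall curve. As an ordinary baseline, rank pairs by the product of their proteins' training interaction counts, and see whether the leading predictions cluster around hubs or a few families.

At the bench, include known positive and random reference pairs. Calculate the confirmation rate as positives divided by positives plus negatives, and give counts and a confidence interval, with autoactivators and failed tests listed apart.

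Go ahead with the best model's top 240 new pairs, and read their overall confirmation rate as a measure of partner finding.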